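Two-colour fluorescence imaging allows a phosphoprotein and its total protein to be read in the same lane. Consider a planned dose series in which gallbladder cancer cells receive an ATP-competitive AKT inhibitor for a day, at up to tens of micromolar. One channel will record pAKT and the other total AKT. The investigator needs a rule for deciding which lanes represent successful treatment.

Customarily, one divides the channels and rejects lanes with weak total AKT, yet sustained inhibition can itself dim that signal. Good lanes then fail, and ratios swell. Normalize each band to actin instead, then divide by the corresponding vehicle value. Use about three pilots to learn how total AKT responds and whether pAKT shows its usual rise. As a provisional rule, accept evenly loaded lanes in which pS6 and a direct substrate such as pGSK3β both decline, permitting a drop in total AKT without demanding one.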